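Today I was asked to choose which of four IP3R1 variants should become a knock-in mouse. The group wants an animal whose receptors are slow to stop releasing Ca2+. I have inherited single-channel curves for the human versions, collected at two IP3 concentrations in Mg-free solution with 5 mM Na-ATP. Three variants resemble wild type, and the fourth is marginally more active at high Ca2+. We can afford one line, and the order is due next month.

I recommend holding the order until we have compared all four with wild type at 100 µM ATP. My ranking depends on inhibition, and every curve I have was collected far above the ATP EC50 of about 150 µM. Our best candidate could be among the three that look normal. Agreement between IP3 levels gives me no reassurance, since masking by ATP survives that change.

I'll request Mg-free recordings at 1 µM IP3, with chelator-buffered, measured Ca2+ from 0.05 to 300 µM. Less ATP pushes the curve rightward, so most replicates should go above 10 µM, wherever wild type falls. We'll retain a 5 mM arm and recheck promising differences at 10 µM IP3.

I'll then favor the variant with the clearest excess activity on the falling limb, normal activation and no opening without IP3. I can't assume all four are being masked, because the evidence concerns only one site. Before committing the money, I also want to look for slower puff decay in expression-matched intact cells.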